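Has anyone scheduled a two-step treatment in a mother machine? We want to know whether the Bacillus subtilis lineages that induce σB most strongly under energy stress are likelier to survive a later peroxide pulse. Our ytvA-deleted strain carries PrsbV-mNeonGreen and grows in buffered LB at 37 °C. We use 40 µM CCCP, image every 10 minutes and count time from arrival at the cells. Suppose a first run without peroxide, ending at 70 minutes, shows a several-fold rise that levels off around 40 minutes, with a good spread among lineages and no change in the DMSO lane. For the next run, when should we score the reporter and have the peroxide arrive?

Your pilot would give you a rise that is essentially complete by 40 minutes, with enough spread to rank lineages. The flat DMSO lane argues against the solvent, the medium switch or the imaging as its cause, and deleting ytvA removes the main route by which blue light activates σB.

The plateau needs a little interpretation. Because mNeonGreen is stable, its brightness reflects accumulated expression, so levelling off may mean that the burst of transcription has already subsided. That does not spoil your comparison, since protective proteins accumulate too. Maturation makes the signal lag behind expression, but this mainly argues against scoring during the rise, when you would confuse early responders with strong ones.

Could CCCP itself distort the brightness? It can shift cytoplasmic pH, but buffering the medium near neutrality should limit that, and acidification would tend to dim the reporter. Slower growth also reduces dilution, although that alone is unlikely to produce a several-fold rise so quickly.

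Waiting until 70 minutes would buy little extra signal while prolonging energy depletion, so survival might increasingly reflect CCCP injury. Scoring after peroxide would be worse, because oxidation, leakage and further induction could all alter the measurement you want to use as a predictor. Nothing in your pilot calls for moving away from the start of the plateau.

I would score each lineage at the 40-minute frame, as mean fluorescence above its own baseline, and have peroxide reach the cells at about 45 minutes, keeping CCCP present until the pulse ends. Then return to plain medium and count sustained regrowth as survival. Measure the tubing delay with dye beforehand so that 45 minutes really means arrival, and include a CCCP-only lane to show how many lineages fail without peroxide. I am fairly confident in this schedule if the pilot looks as you describe. Whether brighter lineages survive better remains open, and a positive result would show an association without proving that σB provides the protection.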